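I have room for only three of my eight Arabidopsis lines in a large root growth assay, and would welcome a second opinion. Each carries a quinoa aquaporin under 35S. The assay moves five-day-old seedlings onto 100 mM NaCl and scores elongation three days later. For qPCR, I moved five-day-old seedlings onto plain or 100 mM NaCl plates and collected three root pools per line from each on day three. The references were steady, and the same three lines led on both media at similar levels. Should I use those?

Yes, use those three. Picking the top expressers goes wrong when they were measured only on normal medium and the transcript then falls under stress, concealing any protection. Your samples include roots at the assay's own salt dose, age and timing, and the leading lines stayed high there.

Run the elongation assay with those lines and wild type on replicated plain and salt plates. Compare each genotype's growth on salt with its own control growth, and report your expression values alongside. No further screening or change to the construct is needed.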